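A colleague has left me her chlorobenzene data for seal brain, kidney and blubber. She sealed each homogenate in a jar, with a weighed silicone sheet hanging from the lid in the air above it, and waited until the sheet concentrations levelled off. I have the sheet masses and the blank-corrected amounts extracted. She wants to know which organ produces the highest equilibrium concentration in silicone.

I will divide each extracted amount by its sheet mass and compare organs within each seal. Does anything need correcting first? Sheets touching a homogenate absorb lipid, which carries extra analyte. That uptake can differ twofold or more between organs, regardless of fattiness, so immersed sheets would each need correcting by their own weight gain.

Hers hung in the headspace. Chlorobenzenes cross an air gap, but storage fats and membrane lipids are effectively nonvolatile and stay below. With no route for lipid into the silicone, the ordinary calculation stands.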